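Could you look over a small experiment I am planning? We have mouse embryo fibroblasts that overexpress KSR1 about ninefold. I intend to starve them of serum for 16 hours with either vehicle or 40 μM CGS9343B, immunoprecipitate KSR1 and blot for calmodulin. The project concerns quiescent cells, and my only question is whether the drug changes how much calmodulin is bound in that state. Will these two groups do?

Yes, they will. Two groups become misleading when the question involves EGF. In these cells EGF removes nearly all the calmodulin recovered with KSR1, and CGS9343B prevents that loss, which you can only recognize by testing both treatments with and without stimulation. Your question is confined to unstimulated cells, so the resting pair answers it directly.

Treat the dishes side by side as you propose, and check that the drug leaves viability and protein abundance unchanged. Include 1 mM calcium in both the lysis buffer and the washes. Leave out EGTA, because chelation abolishes binding and would give you nothing to compare. Run an IgG control alongside the KSR1 precipitations.

For each sample, divide the calmodulin signal by the precipitated KSR1 signal, then scale vehicle to 1. Expect the drug value to be close to 1 as well, since this treatment does not alter resting binding in this line. Go ahead with your two groups in at least three independent experiments, and state the conclusion as applying to unstimulated cells.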